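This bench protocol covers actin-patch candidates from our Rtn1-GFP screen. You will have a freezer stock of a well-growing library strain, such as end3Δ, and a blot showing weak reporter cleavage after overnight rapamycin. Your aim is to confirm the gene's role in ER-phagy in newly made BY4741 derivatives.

1. Plan for acute depletion, because fresh end3Δ dies extensively in overnight rapamycin. The healthy stock is probably suppressed.

2. Compare stock, parent and remake for heat sensitivity and rapamycin survival, since suppression is only inferred.

3. Give End3/Pan1 double degron cells 250 µM auxin for 90 minutes and verify depletion, so that loss is brief before adding 200 ng/mL rapamycin.

4. Measure the percentage of Atg40-positive Atg11 puncta at zero and three hours, because longer treatment can still kill. A smaller rise than in vehicle and auxin-treated untagged controls indicates an early defect.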